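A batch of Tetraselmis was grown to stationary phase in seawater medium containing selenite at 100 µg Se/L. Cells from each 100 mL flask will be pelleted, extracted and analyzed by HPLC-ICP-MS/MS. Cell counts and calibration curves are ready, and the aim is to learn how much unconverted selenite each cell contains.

Extraction pools three sources:

Measured selenite = internal + trapped medium + surface-bound.

Isotonic saline dilutes the second term but can leave the third, which then passes for internal. Removing it calls for a competitor, and phosphate probably acts as one. Therefore, wash three times by centrifugation in cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5.

Because bound selenite may never enter a rinse, judge success from cell extracts. Across successive washes, selenite should level off while organic selenium holds steady. Call the remainder putative, wash-resistant selenite.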